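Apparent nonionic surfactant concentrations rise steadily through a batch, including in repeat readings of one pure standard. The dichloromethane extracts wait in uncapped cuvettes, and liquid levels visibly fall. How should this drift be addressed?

The dichloromethane is evaporating and concentrating the coloured complex, so stop leaving extracts in open cuvettes. It boils at about 40 °C, and losing 10% of the volume raises the result by about 11%.

Hold extracts in glass tubes with PTFE-lined caps and little headspace, away from heat and light. Fill a glass or quartz cuvette in the fume hood just before reading, close it with a PTFE stopper, and read within about 30 seconds. Work in groups of six or so, keeping the time from extraction to reading the same for blanks, standards and samples.

To confirm the fix, read stoppered and open portions of one standard every five minutes for half an hour. Only the open one should climb. If the stoppered one also rises, weigh it over time to check for a leak. If its mass holds, look for haze from water droplets, which centrifuging should clear, or continuing colour development, which needs a fixed waiting time.

Rerun the affected samples from fresh aliquots with a new calibration, since the standards were evaporating too. Topping up is only defensible if you know the original volume, and a time correction is unreliable because cuvettes evaporate at different rates. In future batches, read a blank and a midrange standard every ten samples, and investigate drift beyond about 5%.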